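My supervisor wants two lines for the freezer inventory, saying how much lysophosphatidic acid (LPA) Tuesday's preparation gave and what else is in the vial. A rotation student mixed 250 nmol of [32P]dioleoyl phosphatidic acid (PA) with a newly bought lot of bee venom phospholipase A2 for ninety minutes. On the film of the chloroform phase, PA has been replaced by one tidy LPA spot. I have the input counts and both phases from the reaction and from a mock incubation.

A phosphate label stops tracking a lipid the moment the phosphate comes off. Commercial bee venom enzyme can do that to LPA, probably through phosphatase contamination, so this film cannot tell me whether the vial also holds monoolein. Nor does it justify writing 250 nmol. How much is usually lost has never been pinned down, which means measuring this lot.

The aqueous phases are my best evidence. I will pull their remaining LPA into butanol and count the inorganic phosphate left behind. Then f is reaction phosphate minus mock phosphate, all divided by input, with counts corrected to one date. Assuming everything went by way of LPA, I expect 250(1 − f) nmol of LPA, 250f of monoolein and 250 of oleic acid before handling losses.

Next I will look for monoolein itself, using standards, primuline and a 60:40:1 hexane/diethyl ether/acetic acid plate.

Line one will be recovered LPA counts divided by the PA's decay-corrected specific activity. Line two stays "crude, contains oleic acid and possibly monoolein" until both checks are done.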